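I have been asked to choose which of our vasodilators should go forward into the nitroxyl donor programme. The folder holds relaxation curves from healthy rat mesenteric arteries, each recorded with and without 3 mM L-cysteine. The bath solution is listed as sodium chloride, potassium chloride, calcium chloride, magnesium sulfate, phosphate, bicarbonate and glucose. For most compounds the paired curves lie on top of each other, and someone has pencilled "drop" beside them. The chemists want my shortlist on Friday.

Before I drop anything, I need to know whether this assay could have detected nitroxyl (HNO). The recipe has no chelator, and I see no positive control. In such buffer, cysteine can leave even Angeli's salt, a known donor, almost unaffected in these arteries, despite being added only minutes before. EDTA restores the inhibition. Trace copper may be oxidising HNO to nitric oxide (NO), though that is unproven. Following the pencil marks could discard exactly the compounds we want.

I will ask for the following repeat.

1. We will keep EDTA in the Krebs throughout, starting at 26 µM and letting the positive control show whether that is enough.
2. We will record full curves for each candidate and Angeli's salt in parallel, with and without 3 mM cysteine added five minutes earlier.
3. Every animal group will get its own positive control. Cysteine can work in diabetic vessels while failing in healthy ones in the same buffer.
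4. We will check for NO using 100 µM hydroxocobalamin for 15 minutes, expecting DEA/NO to shift about four- to eightfold. This cannot validate the cysteine test. ODQ cannot separate the two species, as it reduces responses to both.
5. I will subtract pEC50 with scavenger from control pEC50 to get ΔpEC50, take 10^ΔpEC50 as the fold shift, and report ΔpEC50 and the change in maximum with confidence intervals. A rightward shift or a lower maximum will count.

Candidates inhibited along with Angeli's salt make the shortlist, though only provisionally, since cysteine can also inhibit sulfide donors. If only Angeli's salt is inhibited, I have evidence against extracellular HNO. If neither is, the assay has failed and I cannot choose.

On Friday I will list the overlapping curves as inconclusive, with the buffer stated. Any compound that was already clearly inhibited keeps that result.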